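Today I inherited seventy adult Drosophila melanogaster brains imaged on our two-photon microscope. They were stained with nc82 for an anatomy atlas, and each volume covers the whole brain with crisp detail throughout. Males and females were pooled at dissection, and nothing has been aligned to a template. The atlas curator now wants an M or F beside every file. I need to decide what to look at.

Two-photon slices show the same anatomy as confocal slices, so I will start in the protocerebrum. Sizing antennal lobe glomeruli would leave the strongest evidence unused. Males have an expanded ring around the mushroom body peduncle, a thicker arch above the central complex, and a larger lateral junction where these meet. Their pars intercerebralis region is bigger too. The enlargement, roughly 40%, is visible without registration. I will learn it from known males and females at matching depths. Nearly perfect calls should be possible, but I must confirm that on this instrument by scoring fresh, known brains blind.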